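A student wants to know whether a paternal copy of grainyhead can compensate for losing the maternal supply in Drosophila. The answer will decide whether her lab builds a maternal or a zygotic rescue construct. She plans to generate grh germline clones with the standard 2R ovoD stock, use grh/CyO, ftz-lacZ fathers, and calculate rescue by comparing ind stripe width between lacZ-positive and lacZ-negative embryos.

**1. What blocks her comparison first?**

The mothers never appear. That ovoD chromosome is lethal over grh, probably because its insertion disrupts the gene.

**2. How can she obtain the embryos?**

She should heat-shock hsFLP/+; FRT42D grh/FRT42D ubi-GFP larvae, mate the resulting virgins to GFP-free males, and hand-pick nonfluorescent embryos before fixation. Heterozygous germlines make only fluorescent eggs.

**3. Can lacZ then define her groups?**

It can only if roughly half stain. Without maternal grh, balancer carriers may lack stripes and be miscounted as nulls. Measuring rescue would then require another validated marker.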